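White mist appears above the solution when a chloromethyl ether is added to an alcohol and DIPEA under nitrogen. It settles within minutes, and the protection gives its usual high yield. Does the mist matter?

No, the mist doesn't matter to your reaction. It is almost certainly DIPEA hydrochloride, formed when amine vapour meets traces of HCl from the chloromethyl ether. With your usual yield, nothing needs changing.

For future runs:

1. If you want less mist, add the reagent slowly at 0 °C with the needle tip close to the liquid, keeping DIPEA in excess.
2. On scale-up, use a wide vent, since the salt can block narrow needles.
3. Keep everything in the hood, because chloromethyl ethers are volatile and should be treated as carcinogens. Destroy the excess by stirring vigorously with saturated aqueous ammonium chloride for about 30 minutes before extraction, and quench syringe rinses too.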